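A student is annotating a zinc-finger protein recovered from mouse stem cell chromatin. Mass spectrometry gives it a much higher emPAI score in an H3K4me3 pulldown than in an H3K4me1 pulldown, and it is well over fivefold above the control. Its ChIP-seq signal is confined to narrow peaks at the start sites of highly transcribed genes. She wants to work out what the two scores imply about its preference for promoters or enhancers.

Each score arises because an antibody collects marked fragments along with their attached proteins. Recovery therefore follows the marks across everything a protein occupies. For Polycomb proteins spread around repressed promoters, both marks are similarly low, so the scores nearly tie and PRC2 can be miscalled as enhancer-bound.

This protein, however, occupies only narrow sites at active promoters. Its fragments are rich in H3K4me3, so emPAI(H3K4me3)/emPAI(H3K4me1) should clearly exceed one, as it does. She can follow the higher score and call it promoter-bound.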